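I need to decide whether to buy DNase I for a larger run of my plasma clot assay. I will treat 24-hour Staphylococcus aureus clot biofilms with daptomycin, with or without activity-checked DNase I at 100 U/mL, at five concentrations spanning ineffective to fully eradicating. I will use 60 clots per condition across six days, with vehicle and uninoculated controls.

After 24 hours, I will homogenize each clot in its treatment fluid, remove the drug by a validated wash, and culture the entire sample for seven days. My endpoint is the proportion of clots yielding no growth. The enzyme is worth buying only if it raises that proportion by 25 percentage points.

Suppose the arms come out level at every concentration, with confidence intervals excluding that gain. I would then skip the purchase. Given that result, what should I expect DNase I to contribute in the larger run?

Level arms would mean that DNase I left the chance of sterilizing a clot about where daptomycin alone put it. That is the very outcome I would be buying it for, so the question is whether the assay could have hidden a useful gain.

The enzyme might release bacteria from the clot without killing them, which would mislead me if I discarded the fluid. But I homogenize each clot in its own fluid and culture everything, so survivors count wherever they end up. Breaking up clumps could inflate colony counts, but it has little bearing on growth versus no growth. Drug carryover could make both arms look sterile, except that the wash is validated, and seven days gives injured or slow cells time to appear. The uninoculated clots would expose contamination.

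Dead enzyme is ruled out by the activity check. Active enzyme might still penetrate poorly, fade during treatment or achieve little in a matrix held together mainly by fibrin. Those would all be reasons why it fails in these clots, however, and they would apply equally in the larger run. I do not need to tell them apart to make a purchasing decision.

Could the dose range conceal a benefit? The top concentration leaves no room for improvement, and the bottom may be too weak to help, but I have three between them and would have seen no useful gain at any dose where survivors remained. A small shift between neighboring doses could escape me, though it would not change the outcome at the doses I use. With 60 clots per arm, the interval on a difference is roughly 18 points either way at its widest, before allowing for variation between days. The supposed intervals exclude 25, and six days of runs make one odd batch an unlikely explanation.

I would therefore expect DNase I at 100 U/mL to add little or nothing to the proportion of sterile clots under the same conditions. A modest benefit remains possible, but I am fairly confident it would fall short of my threshold, and running more clots would not make it larger. I would skip the purchase.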